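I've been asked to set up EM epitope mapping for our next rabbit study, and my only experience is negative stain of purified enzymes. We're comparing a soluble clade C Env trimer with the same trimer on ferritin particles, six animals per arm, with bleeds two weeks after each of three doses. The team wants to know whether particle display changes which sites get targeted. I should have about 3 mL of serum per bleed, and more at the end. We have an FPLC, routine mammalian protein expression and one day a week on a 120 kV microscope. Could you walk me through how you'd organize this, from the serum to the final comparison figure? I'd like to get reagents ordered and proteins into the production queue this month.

I'd use negative-stain polyclonal epitope mapping (EMPEM), probing each rabbit's Fabs separately with the vaccine trimer and a heterologous one. The matched trimer alone can miss responses, particularly on gp41, possibly because strain-specific antibodies dominate, while the heterologous one can miss apex and other gp120 responses. Start with the 12 final bleeds, then work backward through the other 24. At four to six complexes per session, allow three to five months of imaging.

This month, queue about 3 mg each of your trimer and a stable, native-like trimer from another clade C strain, a base-binding control Fab and bare ferritin for scaffold ELISAs. Order protein A resin, immobilized papain, cysteine, 10 kDa concentrators, a Superose 6 Increase column, carbon grids and uranyl formate. Request preimmune bleeds too.

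Pilot this workflow on spare immune serum:

- Check ELISA binding to both trimers.
- Purify IgG from 1 mL of serum, expecting roughly 5 to 10 mg, and freeze the remaining serum.
- Digest at 37 °C in phosphate and EDTA with fresh 20 mM cysteine, pH 7, testing five hours against overnight. Remove Fc and IgG with protein A and check a nonreducing gel, since intact IgG aggregates trimers.
- Incubate 15 µg of each trimer separately with 0.5 to 1 mg of Fab overnight at room temperature, keeping amounts identical across animals.
- Run SEC and promptly stain the complex peak at about 20 µg/mL. Monitoring 215 nm helps with these small peaks.
- Collect about 100,000 particles per sample, including both arms in every session.
- Pick without templates, use a box around 400 Å, and classify in 2D and 3D in RELION or cryoSPARC. Assign epitopes by comparison with known Env antibody structures.

For the figure, show composite trimers with Fabs colored by epitope for each arm and dose, above a dot grid of each rabbit's responses and any trimer disassembly. Compare arms on each probe and on both combined, labeling negatives "not detected with these probes." With six animals per arm, only large differences will be convincing, and particle counts aren't replicates.

Watch the base especially, since ferritin may shield it. Confirm differences by competition or mutant ELISA, because EM can miss scarce or weak antibodies. If time gets tight, pool early bleeds by arm, accepting the loss of individual variation. Save cryo-EM for final bleeds where you need molecular detail.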